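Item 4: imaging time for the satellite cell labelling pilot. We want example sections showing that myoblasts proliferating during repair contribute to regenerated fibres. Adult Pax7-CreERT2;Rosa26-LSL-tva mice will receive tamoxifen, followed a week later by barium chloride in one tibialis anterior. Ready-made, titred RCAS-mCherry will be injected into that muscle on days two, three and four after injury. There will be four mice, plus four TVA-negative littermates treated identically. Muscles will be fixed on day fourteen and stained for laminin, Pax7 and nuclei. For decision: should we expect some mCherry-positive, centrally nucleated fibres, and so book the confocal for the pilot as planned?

The satellite cells in these muscles will not all be equally open to infection. A cell needs to have recombined the tva allele, to be cycling for RCAS to integrate efficiently, and to lie within reach of the injected fluid. Tamoxifen will miss some cells, but a week allows the recombined ones to make receptor. Because expression then comes from Rosa26, their descendants keep TVA even as they turn Pax7 down.

Timing varies too, since myoblasts do not divide in step. Injections on days two, three and four span the main proliferative period after barium chloride, so cells missed once have further chances. Virus will probably spread unevenly, giving patches of label near the needle tracks. That would matter for estimating what fraction of fibres receive a contribution, but example sections need only some labelled patches.

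A mouse cell is also a different host from the chicken cells in which RCAS grows. With TVA supplied, the usual subgroup A virus can enter, integrate and express its insert, but it will not spread. Nothing here requires spread, because the stock is already made and titred, and daughter cells inherit the provirus. After fusion, mCherry from a few nuclei will be diluted in shared cytoplasm, so some fibres may be dim. Still, infected myoblasts can expand and contribute several nuclei locally, and there are ten days between the last injection and fixation for protein to accumulate.

Could a red fibre mean something else? Fibre nuclei are postmitotic and poor targets, so direct infection is an unlikely source. Injured muscle can autofluoresce, but the identically treated TVA-negative littermates will reveal that background, along with any receptor-independent labelling. Laminin will separate fibres from interstitial cells, Pax7 will identify cells that stayed in the satellite pool, and central nuclei will still be plain on day fourteen.

The variation I can see affects how many fibres light up and how brightly, and this pilot can tolerate both. I would expect some mCherry-positive, centrally nucleated fibres and book the confocal as planned.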